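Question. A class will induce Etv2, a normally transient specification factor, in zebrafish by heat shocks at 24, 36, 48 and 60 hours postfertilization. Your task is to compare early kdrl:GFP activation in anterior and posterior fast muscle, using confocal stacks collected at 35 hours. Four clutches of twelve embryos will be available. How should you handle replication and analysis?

Model answer. Repeated stimulation raises the possibility of overshoot, as when excess tumour-conditioned medium leaves chip-grown vessels poorly perfused, probably by overstimulating them. Indeed, four Etv2 pulses leave essentially no ectopic reporter at 72 hours, although one leaves plenty. Replication could not recover such a loss.

To bias a measurement, however, the extra pulses must precede it. These stacks are taken before the second shock, and about three hours after the reporter first appears. Later losses cannot change them.

Proceed as planned. Count positive fibres in equal numbers of anterior and posterior somites, take the difference within each embryo, and average by clutch. Report the mean and confidence interval across the four clutches.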